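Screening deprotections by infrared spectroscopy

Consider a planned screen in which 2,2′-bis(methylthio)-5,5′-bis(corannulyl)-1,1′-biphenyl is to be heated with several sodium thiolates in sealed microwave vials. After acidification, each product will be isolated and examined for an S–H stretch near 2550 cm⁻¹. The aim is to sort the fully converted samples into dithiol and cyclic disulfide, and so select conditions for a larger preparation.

An absent S–H band cannot identify a disulfide. With excess sodium tert-butylthiolate in DMF at 160 °C and then HCl, this substrate yields predominantly the one-sulfur dibenzothiophene, which also lacks the band. Other thiolates and microwave conditions may or may not behave alike, so the screen should begin with a sulfur count.

Measure each quenched sample by high-resolution mass spectrometry. Losses of 28.031, 30.047 and 62.019 from the substrate correspond to dithiol, disulfide and dibenzothiophene, respectively. Verify the isolated compound by NMR to avoid assigning a fragment, and select only conditions that retain both sulfur atoms.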